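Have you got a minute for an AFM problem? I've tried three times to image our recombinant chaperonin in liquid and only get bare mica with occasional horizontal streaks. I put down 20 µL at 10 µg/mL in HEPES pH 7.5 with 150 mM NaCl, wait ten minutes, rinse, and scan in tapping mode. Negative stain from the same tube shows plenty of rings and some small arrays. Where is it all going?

Most likely it's barely sticking, so the rinse removes most of it and the tip sweeps away the rest, causing those streaks. Mica and most chaperonins are both negative at pH 7.5, and your buffer has no divalent ions to bridge them. I'd work through these in order:

1. Strengthen adsorption. Add 10 to 25 mM magnesium chloride and cut NaCl to 50 mM, since sodium competes for the surface. Deposit 50 to 100 µg/mL on freshly cleaved mica for 20 to 30 minutes, as packed rings support each other. Keep magnesium in the rinse and imaging buffers, and never let the surface dry.

2. Reduce the force. Use a lever near 0.1 N/m, a free amplitude of 1 to 2 nm and the highest amplitude setpoint that tracks.

To tell which matters, skip the rinse once, scan 1 µm, then zoom out to 3 µm. A cleared square or piled edges means the tip is moving protein. Coverage that vanishes only after rinsing means binding is still too weak. Upright double rings should stand roughly 15 nm tall.

If the mica stays bare, try 1 to 2 mM nickel chloride, although it can aggregate His-tagged protein, or switch to mica coated with polylysine or aminosilane.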